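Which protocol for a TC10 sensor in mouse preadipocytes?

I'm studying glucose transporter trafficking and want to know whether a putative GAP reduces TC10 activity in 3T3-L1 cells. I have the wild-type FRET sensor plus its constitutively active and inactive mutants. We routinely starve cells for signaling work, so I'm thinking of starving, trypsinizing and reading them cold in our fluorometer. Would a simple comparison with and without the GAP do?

Make attached, unstarved cells your default, and check the sensor's range before committing to cuvettes. In HEK293T cells, the handling you describe leaves the TC10 sensor at baseline, whereas fixed monolayers read nearly fully active. With no room for a decrease, your two samples would match even if the GAP worked. That drop isn't established for 3T3-L1, so run all three of your sensors both ways, starting 48 hours after transfection.

For the plate version, use poly-L-lysine-coated wells and skip starvation. Fix for 15 minutes in PBS containing 1.0% formaldehyde, do two PBS washes and read immediately.

For the cuvette version, give the cells 6 hours in serum-free medium with 2.0% BSA. Rinse with PBS, trypsinize briefly and take them up in cold PBS, leaving them unfixed on ice.

Then see where wild type falls between the two mutants in each version. If it sits well above the inactive mutant in suspension, your fluorometer is a reasonable choice. If it sits near that mutant, do the GAP comparison on the plate.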